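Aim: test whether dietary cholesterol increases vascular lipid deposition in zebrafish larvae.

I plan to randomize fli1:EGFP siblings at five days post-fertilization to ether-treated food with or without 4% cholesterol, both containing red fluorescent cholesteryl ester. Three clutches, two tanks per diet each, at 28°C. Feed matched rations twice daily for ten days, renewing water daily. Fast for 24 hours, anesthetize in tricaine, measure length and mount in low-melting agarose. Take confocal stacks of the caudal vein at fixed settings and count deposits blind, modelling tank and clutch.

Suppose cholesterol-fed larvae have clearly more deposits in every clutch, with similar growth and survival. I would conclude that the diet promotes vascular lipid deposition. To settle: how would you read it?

Because the deposits are seen through a dietary tracer, the main issue is whether more red spots could appear without more lipid accumulating. Both foods contain the fluorescent ester, so its presence alone cannot explain the difference. Greater food intake is possible, but matched rations and similar growth make a large disparity unlikely. Added cholesterol could dilute the label, although that would tend to hide an increase. It could also increase the transport of labelled ester in lipoproteins, but that is part of how the diet would be expected to promote deposition.

Fluorescence from food or circulating lipid might be mistaken for deposits. The 24-hour fast reduces gut contents and the surge after feeding, while confocal stacks with green endothelium allow discrete accumulations to be located relative to the vessel wall. Fixed settings and blind counting limit detection bias. Some deposits may lie inside macrophages associated with the wall, but these still count as vascular lipid, and the conclusion names no cell type.

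Solvent treatment is not a convincing alternative, since both foods receive ether. Daily water renewal limits fouling, and similar length and survival argue against developmental differences or selective loss of larvae. Randomized siblings, replicate tanks and agreement across all clutches make a family or tank effect unlikely.

The use of a vein would matter if the claim concerned arterial plaques. Here the claim is only about vascular lipid deposition, for which the thin, optically accessible caudal vein is a reasonable site.

The proposed reading stands, and the work should go ahead as planned. Given the stated result, it can be concluded with fairly high confidence that the cholesterol-enriched diet promotes vascular lipid deposition in these larvae, as measured in the caudal vein, with little risk that labelling or husbandry explains the effect.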